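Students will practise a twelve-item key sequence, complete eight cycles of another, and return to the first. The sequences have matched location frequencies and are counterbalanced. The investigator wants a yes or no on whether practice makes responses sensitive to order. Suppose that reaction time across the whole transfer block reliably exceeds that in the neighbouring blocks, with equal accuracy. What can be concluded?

Model answer: The score pools trials over which behaviour may change, and mixing unlike periods can hide an effect. In mice making choices, for example, spells of stubbornly picking one side conceal an attentive animal's tendency to switch after errors.

Here, participants probably adjust within two or three transfer cycles and need to readjust on return. The first lowers the transfer value and the second raises the baseline, so both shrink the difference.

To mislead, that shrinkage must either erase the effect or affect a claim about its size. This investigator asks only whether an effect exists, and it has survived. Removing the shrinkage would strengthen the same answer. Report the ordinary whole-block contrast with its confidence interval, and conclude that practice made responses sensitive to order.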